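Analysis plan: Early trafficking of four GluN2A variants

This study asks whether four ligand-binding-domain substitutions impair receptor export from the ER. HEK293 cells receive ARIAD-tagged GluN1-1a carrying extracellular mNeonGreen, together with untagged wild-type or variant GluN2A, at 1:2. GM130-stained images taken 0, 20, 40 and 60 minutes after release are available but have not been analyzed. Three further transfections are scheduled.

The primary outcome will be surface delivery at 60 minutes. GM130 colocalization will not be used to rank variants, because wild-type GluN1/GluN2A is expected to reach the membrane without measurable Golgi enrichment and would resemble a retained mutant.

About 24 hours after each new transfection, cells will receive 1 µM ligand or none for one hour. They will be fixed for seven minutes in 4% paraformaldehyde, labeled unpermeabilized with anti-mNeonGreen and a far-red secondary, and refixed.

Each whole cell's score will be (surface signal − background) / native mNeonGreen, normalized to released wild type. We will target at least 50 cells per condition and model log scores by variant and ligand. Unreleased cells and released GluN1-only cells must be essentially negative. Antibody uptake will address any suspected change in internalization.

Since reports are inconsistent, we will validate this choice with wild-type surface staining at 0, 30, 60 and 120 minutes. Golgi enrichment will become a secondary outcome only if the wild-type inside-to-outside GM130 mask ratio rises, with GluN1/GluN3A at 0 and 30 minutes as the positive control.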